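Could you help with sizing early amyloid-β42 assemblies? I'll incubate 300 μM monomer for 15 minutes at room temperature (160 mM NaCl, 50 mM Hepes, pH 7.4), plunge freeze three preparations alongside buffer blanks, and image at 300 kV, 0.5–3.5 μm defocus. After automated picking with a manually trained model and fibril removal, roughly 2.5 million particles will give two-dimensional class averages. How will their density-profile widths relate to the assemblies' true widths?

Let's start with what goes into an average. We have small, noisy particles of varying curvature, so could picking and alignment manufacture a width? Noise can align into convincing shapes, especially against a template, but reference-free classification limits that, and our buffer blanks show what the picker produces without peptide. Curvature and misalignment do smear real particles, but classification groups similar shapes, and short segments bend little. If we take a roughly 3 nm strand and add 0.3 nm of sideways scatter, its apparent width changes by only a few ångströms at most. We would need scatter approaching the strand's radius to be badly misled, which is unlikely in sharp classes. Ends and lengths will blur more than central widths.

Next we have defocus, which adds fringes that could shift the apparent edge. At 300 kV, our first contrast transfer zero falls at roughly 1 to 2.6 nm, close to the sizes of interest. But the spread of defocus fills in those gaps, and routine correction during classification handles most of the distortion. A residual dark halo should move the edge only modestly.

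So we should expect well-resolved class averages to give approximately the true widths of the assemblies' dense bodies, to within roughly half a nanometre. We should state our edge definition, since a uniform cylinder's projected width at half maximum is about 87% of its diameter. Disordered tails will contribute little, and the sizes will describe assemblies large enough to pick, which excludes monomers and the smallest oligomers.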